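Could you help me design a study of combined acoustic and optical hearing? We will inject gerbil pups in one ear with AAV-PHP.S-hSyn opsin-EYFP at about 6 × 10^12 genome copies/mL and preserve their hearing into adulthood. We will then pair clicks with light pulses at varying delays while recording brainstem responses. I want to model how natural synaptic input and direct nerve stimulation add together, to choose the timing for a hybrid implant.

In gerbils injected as neonates at that dose, at least one AAV-PHP.S-hSyn construct labels most inner hair cells in the treated ear as well as neurons. Your model assumes that light bypasses the cells that sound acts on, and inspecting the ganglion cannot establish that. Run a pilot first.

1. Prepare about three ears exactly as planned, plus one from an untreated animal. Vector can spread to the uninjected side, making it an unreliable blank.
2. Fix for 1 hour in 3.7% formaldehyde and decalcify for 7 days in 0.12 M EDTA. Cut 220 µm vibratome sections perpendicular to the modiolus, keeping one per turn with inner hair cells and their neurons.
3. Incubate for 72 hours at 4°C with antibodies to GFP (1:500), parvalbumin for neurons (1:200) and calretinin for inner hair cells (1:500). Give secondaries 48 hours, then clear.
4. In 30 µm stacks, count every inner hair cell and those exceeding the non-neural background mean plus two standard deviations. Accept sparing only with labelled neurons and an intact, unlabelled row.

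Ordinary-looking responses cannot replace this count. In adults, optical thresholds and amplitudes are much the same with or without labelled inner hair cells, yet the first wave is roughly 0.7 ms later near threshold when they are present. That matters when choosing delays, and what a complete, largely labelled row contributes is still unknown.

If the row is labelled, report both cell types. Adults given 3 µL of 100 mg/mL kanamycin through the round window a week before vector can provide an optical control, but they cannot serve in your acoustic experiment. You need specificity, so try a tenfold dilution and recount. It may fail, since dose has not been shown to be the cause.

Keep the dilution if it spares hair cells with useful neuronal labelling. Otherwise, change capsid or cassette before collecting data for the model.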